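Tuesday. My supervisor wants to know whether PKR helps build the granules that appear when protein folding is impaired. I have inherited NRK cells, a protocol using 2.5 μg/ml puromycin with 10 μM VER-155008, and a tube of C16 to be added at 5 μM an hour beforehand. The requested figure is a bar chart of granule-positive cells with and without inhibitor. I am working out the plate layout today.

A quick two-bar figure could credit PKR with an effect that belongs elsewhere. On this schedule C16 can wipe out most granules even under arsenite, which relies mainly on HRI, while leaving phospho-eIF2α as high as ever. Much like actinomycin D, it brings HuR and TIA-1 out of the nucleus, possibly supplying enough protein to keep freed mRNA dissolved.

Above all, then, I need a HuR channel and wells for vehicle, C16 alone, stress alone and both together. I will divide each cell's average nuclear HuR by its average cytoplasmic HuR. A drop from vehicle means it has moved. Endogenous YB-1 will mark granules, and sister wells will provide a phospho-eIF2α blot.

I also want a washout with the stressors left on, where I expect nuclear HuR and granules to come back over about an hour. That would still only be a correlation.

To answer the PKR question itself, I need a knockdown or a dose that inhibits PKR without shifting HuR. I cannot assume a lower dose manages that, so I will titrate and measure both.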